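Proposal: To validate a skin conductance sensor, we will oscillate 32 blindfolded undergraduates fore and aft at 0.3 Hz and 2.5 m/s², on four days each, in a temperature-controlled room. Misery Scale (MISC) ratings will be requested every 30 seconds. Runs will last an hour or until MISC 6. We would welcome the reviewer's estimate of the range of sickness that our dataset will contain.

Review: Sweating from changes in room heat is the familiar objection to such sensors, and the temperature control answers it.

My attention goes to the use of an exit score as though it also fixed the worst state reached. That holds only if the response moves slowly compared with the time needed to notice it and stop. A scale that merely lists symptoms in order cannot promise this. Here the obvious forecast is a dataset running from 0 to 6, mild nausea, with retching at 9 and vomiting at 10 never appearing. It would understate both what volunteers will undergo and what the sensor will record.

Expect more than nine in ten to reach 6 within the hour. Expect also that about eight of the 32 will, on at least one day, retch or vomit within 30 seconds of getting there. This unexplained surge can follow a flat stretch of ratings. Its frequency is poorly pinned down, and anything from two to sixteen people is plausible.

The authors should therefore treat 6 as offering no assured time to intervene. If the sensor need only detect early symptoms, they should stop at the first rating of 5 or higher, although that is not known to prevent vomiting. Otherwise they should list vomiting as expected on the consent form and provide cleaning for up to 32 of the 128 runs. In either case, ask for changes to be reported immediately, and continue recording after the motion ends.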